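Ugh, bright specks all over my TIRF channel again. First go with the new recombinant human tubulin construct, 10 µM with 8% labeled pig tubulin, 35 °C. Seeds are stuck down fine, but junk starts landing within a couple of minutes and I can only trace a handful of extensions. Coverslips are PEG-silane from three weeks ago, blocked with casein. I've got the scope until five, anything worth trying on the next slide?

Spin the tubulin first, since specks that arrive after flow-in are most likely aggregates. Mix the recombinant and labeled tubulin in cold buffer with GTP, leave it on ice for five minutes, then spin at about 100,000 g for 5 to 10 minutes at 4 °C. Take the top of the supernatant and warm it only as you load. With no ultracentrifuge, ten minutes flat out in a cold microfuge helps. Spin or filter the casein too.

While that runs, flow just 0.8 µM labeled pig tubulin in imaging buffer into a spare channel. Specks there point to the labeled stock or surface. If it stays clean, suspect the new construct or nucleation at the higher concentration.

If the spun mix still sticks, the PEG may have aged. Try 1% Pluronic F-127 for five to ten minutes before the casein, keep 0.1 to 0.2 mg/mL casein in the mix, or borrow fresher coverslips. If the specks lengthen into little rods, you have spontaneous nucleation, so drop to 6 or 7 µM.

Still messy by four? Run 10 µM all-pig tubulin. If that's clean, save the construct for gel filtration or a polymerization cycle before trying again. Keep some mix from before and after the spin for a gel, because a big loss means you were imaging well below 10 µM.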